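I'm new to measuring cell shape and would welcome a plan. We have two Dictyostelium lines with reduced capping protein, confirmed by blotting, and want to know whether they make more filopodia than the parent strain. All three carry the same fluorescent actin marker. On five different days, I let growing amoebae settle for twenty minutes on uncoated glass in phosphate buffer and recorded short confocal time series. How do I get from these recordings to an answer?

You can use a straightforward comparison between strains. The surface becomes a concern in this kind of experiment when strongly adherent cells, such as fibroblasts, are tested only on fibronectin. Losing capping protein can then produce heavy stress fibers and focal adhesions with no visible rise in filopodia, and a negative result needs checking on a less adhesive surface. Your amoebae are on plain glass in buffer, and they do not build those fibroblast structures. That concern does not apply, so work with the recordings you have.

First, hide the strain labels and select cells by a fixed rule, such as all isolated cells that remain in view for the whole recording.

Second, confirm that the cell margins are not saturated and that the strains have broadly comparable marker expression. Project each stack so that you include filopodia pointing away from the glass.

Third, define a filopodium as a thin projection that grows out from the edge and exceeds a preset length. Step through neighboring frames to exclude fibers drawn out behind a crawling cell.

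Fourth, count filopodia at the same evenly spaced times in every recording, and measure each from the cell edge to its tip. Trace steeply raised ones in the original stack, since projection shortens them. Average over time to obtain one count and one mean length per cell.

Fifth, calculate each strain's mean for each day, and subtract that day's parental mean from the mean of each depleted line. Use the five daily differences to obtain an average effect and a confidence interval. Frames from one cell are not independent replicates.

Finally, check whether the two lines agree. Report the outcome for amoebae on uncoated glass in buffer, together with how much capping protein remains in each line.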